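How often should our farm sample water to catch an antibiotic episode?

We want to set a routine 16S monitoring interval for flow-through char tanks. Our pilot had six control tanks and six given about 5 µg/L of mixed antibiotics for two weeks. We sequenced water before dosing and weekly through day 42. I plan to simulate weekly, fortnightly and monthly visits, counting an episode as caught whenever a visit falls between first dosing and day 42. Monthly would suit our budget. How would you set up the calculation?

Best answer: First measure how long the water is detectably different, because that window drives your result. You have assumed six weeks, which guarantees monthly visits succeed. At low doses, the shift may only become clear after two weeks, and it can fade within a week of clean water even while skin communities remain altered. Your real window might contain just one sampling date.

1. Subsample all profiles to equal depth. Calculate Bray–Curtis dissimilarity as the sum of absolute count differences across taxa, divided by the two samples' combined counts.
2. Start with day 14, then examine baseline and each remaining date. Run PERMANOVA against controls from the same day, permuting whole tanks. Comparing only with baseline would mistake ordinary drift for disturbance.
3. Read R² together with p. R² is the treatment sum of squares divided by the total, and it averages 1/(n−1) by chance, or about 9% for you.
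4. Label a date disturbed only if treated-to-control distances exceed both control-to-control and baseline distances. Label control-like washout dates "no detectable disturbance", keeping exposure history separately. Mark borderline dates uncertain, as day 7 may well be.
5. Estimate the window W from the disturbed dates. Weekly sampling locates its edges only roughly, so carry forward a short and a long estimate.
6. For visits every T days and a randomly timed episode, the chance of visiting within the window is min(1, W/T). If W were seven days, monthly visits would catch at most about a quarter of episodes.
7. If a classifier will raise the alarms, derive its labels from training tanks alone, omit uncertain sets, and confirm that held-out scores rise and then fall.

Evidence for rapid fading is limited and comes from cool tanks that cleared the drugs quickly. Measure W again for recirculation, ponds or therapeutic doses. A normal water result also cannot show that your char are unaffected.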